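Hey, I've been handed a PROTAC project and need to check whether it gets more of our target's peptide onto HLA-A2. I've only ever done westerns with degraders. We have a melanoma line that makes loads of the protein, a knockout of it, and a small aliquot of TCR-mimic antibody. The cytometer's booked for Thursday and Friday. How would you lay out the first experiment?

Use Thursday to establish that the antibody detects your complex, and Friday to test the PROTAC.

1. Beforehand, confirm that both lines express HLA-A2 using BB7.2, order the target peptide and an irrelevant A2 binder, and choose a dose that degrades well by western.
2. On Thursday, pulse knockout cells with each peptide at 10 µM for two hours. Titrate the TCR-mimic on these at roughly 0.3, 1 and 3 µg/mL, then include untreated parental and knockout cells. Staining in 50 µL conserves antibody.
3. For Friday, treat both lines with vehicle or PROTAC for 2, 4, 8 and 20 hours, finishing together, since presentation can peak early. Use triplicates if antibody allows, and include an inactive analog at one time point.
4. Detach gently, stain about 100,000 cells per well for 30 minutes on ice, and add a viability dye. Use PE or APC detection, stain total A2 in separate wells, and save lysate to confirm degradation.

Look for increased median TCR-mimic signal in parental cells but not the knockout, and report total A2 alongside. Don't normalize to it, because a burst of a strong binder from an abundant protein might raise A2 itself. If A2 rises, check that it stays flat in the treated knockout, and stain an allotype that doesn't bind your peptide, which should also stay flat.

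If only pulsed cells stain, endogenous complexes may be below detection. Try 24 to 48 hours of interferon gamma pretreatment, then a specific T cell assay or targeted immunopeptidomics before concluding that nothing happens.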